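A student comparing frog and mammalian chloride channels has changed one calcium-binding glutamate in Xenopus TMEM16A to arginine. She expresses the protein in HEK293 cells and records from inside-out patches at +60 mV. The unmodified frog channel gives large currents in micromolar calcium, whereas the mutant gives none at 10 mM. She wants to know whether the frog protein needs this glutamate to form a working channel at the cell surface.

Concluding that there are no working channels would confuse their number with their chance of opening. Patch current is I = N·i·Po, where N counts channels, i is the single-channel current and Po is the open probability. For an activator at concentration c, with Hill coefficient h, this becomes

I = Imax/[1 + (EC50/c)^h], where Imax = N·i·Po,max.

Current therefore vanishes either when N is zero or when EC50 greatly exceeds c. Now write

EC50(mutant) = F × EC50(wildtype).

The factor F differs between ions, so wildtype potency cannot identify the best control. In mouse TMEM16A, calcium starts near 1 µM, but charge reversal can make F several thousand or more. Strontium shares calcium's preference for oxygen and its vulnerability. Cadmium starts near 1 mM, but its F is generally small, so 10 mM can still open channels when the other two fail. No added cysteine is necessary. Cadmium may need fewer ligands or use a separate site, and the mechanism is unsettled.

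The procedure follows from seeking the smallest F.

1. Dissolve CdCl₂ to 10 mM in 140 mM NaCl with 10 mM HEPES, pH 7.2. Exclude chelators, which would lower c.
2. Measure wildtype and mutant currents over 10 µM to 10 mM cadmium at +60 mV, and fit the equation above. No plateau means that EC50 is only bounded from below. Screen other chemically distinct ions too, since the frog protein may differ and cadmium blocks some channels.
3. Deliver calcium first and cadmium last, verifying washout and silence in untransfected patches.
4. Read a cadmium-only current as N greater than zero with impaired calcium activation. Two negative responses settle nothing, especially after rundown.

A positive response establishes neither Imax nor an intact site. To argue that the glutamate touches the ion, test several replacements with all three ions. Ion-specific shifts and a drastic charge-reversal effect are suggestive only.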